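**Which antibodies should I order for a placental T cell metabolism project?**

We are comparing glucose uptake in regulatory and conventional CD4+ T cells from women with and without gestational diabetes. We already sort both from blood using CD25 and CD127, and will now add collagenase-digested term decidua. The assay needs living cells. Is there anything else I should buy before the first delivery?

Add anti-CD26 and sort your decidual Tregs as CD25-high CD26-low, ignoring their CD127 level. Carry on as before with blood. In decidua, a CD127-low requirement throws away genuine Tregs, so you would measure uptake in only a subset.

For the other tube, go broad: take CD25-low/intermediate cells, with a margin below the Treg gate. Don't trim by CD127 or PD-1. The PD-1-high FOXP3-negative population is more likely conventional effectors than another regulatory type. Activation affects glucose uptake, so keeping only resting comparators could create an apparent lineage difference.

Findings from other groups are mixed and the supporting data are sparse, so test this in several donors from each of your groups. Run your surface panel on leftover digest, fix, and stain FOXP3 and Helios. Compare the old and new gates on purity (gated double-positives over all gated cells) and recovery (gated double-positives over all CD4+ double-positives). Use both to place the lines, and check each sorted tube with that stain too, because some contamination will remain.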